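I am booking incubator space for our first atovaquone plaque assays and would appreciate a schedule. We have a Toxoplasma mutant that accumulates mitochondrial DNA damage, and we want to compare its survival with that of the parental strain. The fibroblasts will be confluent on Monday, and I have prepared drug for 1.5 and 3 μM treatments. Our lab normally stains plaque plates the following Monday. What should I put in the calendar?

The usual one-week assay counts only parasites that grow fast enough to clear a patch, so it could score your mutant's slow survivors as dead. Book two weeks.

On day 0, add about 500 tachyzoites per well. Let them invade for 4–5 hours, aspirate, and add drug or matched solvent on separate plates. Leave the drug on throughout and keep the scoring plates still.

On day 5, fix one treated set, where plentiful plaques would suggest resistance. On days 5 and 7, search spare treated plates at high power for healthy vacuole clusters. If you see these without plaques, keep waiting. Fix the solvent plates on days 5–7, while countable.

Around day 12, fix both strains' main treated plates with methanol, stain with crystal violet, and count plaques of all sizes under a stereomicroscope. Report 100 × treated plaques / solvent plaques for each strain, with both dates. Plaques appearing only late suggest tolerance.

This schedule rests on one mutant lineage, so move the final date if your spares require it.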